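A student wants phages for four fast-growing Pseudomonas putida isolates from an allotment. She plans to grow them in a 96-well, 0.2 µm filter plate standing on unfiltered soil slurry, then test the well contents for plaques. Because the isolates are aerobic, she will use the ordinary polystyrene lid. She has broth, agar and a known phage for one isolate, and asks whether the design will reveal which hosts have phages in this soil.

The ordinary lid leaves a gap above every well, and wells left open in this way can lose liquid despite standing on slurry.

**1. What should she change first, and why?**

She should seal every well with adhesive PCR film. The slurry does not reliably replace lost liquid, and a loose lid can mean reduced broth titres and no phage from soft agar. Phages pass through the membrane without evaporative wicking, and aerobes can support enrichment under film. Breathable film could allow both evaporation and drainage, so it needs validation before use.

**2. How should she run the enrichment?**

She removes the underdrain and seeds each host at about 10^5 CFU/mL in medium containing 1 mM CaCl2. Slow growers would need more cells. Each host gets both broth and 0.5% agar wells, because agar helps some phages.

She presses film firmly onto all rims, leaving no vents and keeping pressure off the membranes. She rests the membranes on the slurry in a lidded tray and wraps the joint with Parafilm. About 68 hours at 20 °C and 100 rpm is a reasonable starting incubation.

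Afterwards, she mixes 100 µL of phage buffer into each agar well and transfers all enrichments to a fresh filter plate with its underdrain intact. She spins them into a collection plate at 2,000 × g for 10 minutes and assays for plaques.

**3. What must she check before believing a negative?**

Before the real run, she spikes a reservoir with her known phage at 10^6 PFU/mL and divides each final well titre by the reservoir titre. About one without hosts shows passage, and well above one with hosts shows amplification. She also compares volumes before and after, fixing the seal if wells shrink. Evidence on covers is narrow and the mechanism is unresolved, so poor growth under film or omitting shaking calls for another spiked check.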